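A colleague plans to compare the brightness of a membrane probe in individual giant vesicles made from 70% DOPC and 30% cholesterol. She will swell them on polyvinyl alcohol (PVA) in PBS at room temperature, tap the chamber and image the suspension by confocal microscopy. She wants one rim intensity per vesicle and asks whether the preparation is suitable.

I would change the harvest. Pure DOPC on PVA grows in PBS as crowded, attached hemispheres, which tapping releases in clumps, and touching rims would inflate her intensities. Whether cholesterol mixtures do likewise is unsettled, but the DOPC procedure is the place to start.

She should coat a 22 mm circle with only 5 µl of 1 mg/ml lipid. After swelling, she should gently pipette 200 µl of PBS up and down just over the film, avoiding taps and sonication. She should then tally single, clumped and damaged vesicles, and measure the clean singles.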